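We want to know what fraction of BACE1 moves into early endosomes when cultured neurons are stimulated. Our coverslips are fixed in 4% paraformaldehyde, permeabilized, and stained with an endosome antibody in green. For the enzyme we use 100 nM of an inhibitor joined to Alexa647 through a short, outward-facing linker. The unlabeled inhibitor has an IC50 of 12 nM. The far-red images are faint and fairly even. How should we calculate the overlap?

The quoted potency belongs to the unlabeled inhibitor, whereas the images come from a molecule carrying a cyanine of comparable size. That dye participates in binding even when the linker faces solvent.

Each pixel records background plus a signal proportional to accessible enzyme times occupancy. At equilibrium, bound enzyme divided by empty enzyme equals c/Kd, where c is free probe, so occupancy is c/(c + Kd). At 100 nM, a hypothetical Kd of 5 nM gives 95%. A hundredfold loss, which a dye swap can cause, leaves 17% before washing. Fixation may reduce binding further, so your overlap could mostly describe background.

Therefore, put Alexa488 on the inhibitor and move Alexa647 to the antibody. Evidence favoring this rhodamine is narrow, so compare both conjugates with the parent in one assay, treating IC50 as only a rough guide to Kd. Restain fixed neurons at 100 to 300 nM for 15 minutes. Calculate overlap only once the signal disappears both in knockout cells and after preincubation with about 2 µM unlabeled inhibitor.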